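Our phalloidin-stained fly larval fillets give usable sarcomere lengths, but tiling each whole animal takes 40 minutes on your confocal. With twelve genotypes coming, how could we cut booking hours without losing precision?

Stop tiling whole animals and image the same few muscles in each larva. Precision mostly depends on the number of animals, so hundreds of extra sarcomeres from one fillet add little.

- Take ventral longitudinal muscles 6 and 7 in segments A3 and A4 on both sides, choosing fields by anatomy to avoid bias.
- Use a 20x objective, roughly 0.3 to 0.5 µm pixels, one channel and minimal averaging. Three to five optical sections usually suffice for a flat fillet.
- Record each fibre's length and compare genotypes within a shared range, since bigger larvae can have longer sarcomeres. This may not hold everywhere, so check it in your existing scans.
- Measure across at least ten to twenty consecutive sarcomeres per fibre, and calculate one mean per larva.
- Mount several fillets per slide and queue their positions, mixing genotypes and controls in each session.

That should take around five minutes per animal. At ten larvae per genotype, you would book about 10 hours instead of 80.

Check it first by remeasuring only those muscles in your existing tile scans. If the spread between larvae is similar and any genotype differences hold, you can switch. If it grows, add another segment.

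You may also be able to skip the confocal, since larval sarcomeres are easily resolved on a widefield microscope at 20x. Compare a few slides on both, and if they agree, keep your bookings for disorganised muscles and figures.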